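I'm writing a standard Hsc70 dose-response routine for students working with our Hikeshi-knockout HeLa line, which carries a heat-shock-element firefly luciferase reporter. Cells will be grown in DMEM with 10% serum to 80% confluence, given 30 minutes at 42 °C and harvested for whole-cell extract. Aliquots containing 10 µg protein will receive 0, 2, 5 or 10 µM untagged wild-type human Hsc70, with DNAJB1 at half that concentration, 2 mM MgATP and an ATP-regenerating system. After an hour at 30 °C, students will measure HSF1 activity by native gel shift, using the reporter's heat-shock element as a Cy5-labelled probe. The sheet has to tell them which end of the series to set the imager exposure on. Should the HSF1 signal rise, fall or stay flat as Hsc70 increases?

The gel shift reports DNA-binding HSF1 trimers, which should be plentiful after 30 minutes at 42 °C. Hsc70 with DNAJB1 and ATP can pull those trimers apart, so I start by expecting a fall.

Could the knockout prevent that? Hikeshi carries Hsp70 family proteins into the nucleus during heat stress, but a whole-cell extract has no nuclear barrier. Chaperone refolding of luciferase could raise a luminescence signal, but these students measure only bound Cy5 probe.

Might endogenous chaperone already saturate the reaction? Assuming a 20 µL volume and Hsp70 proteins at 2% of extract protein, I get 0.2 µg, or about 0.14 µM. The lowest addition is roughly fourteen times that. To match it, the extract would have to be 28% Hsp70, which is implausible.

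That leaves out heat-damaged proteins competing for Hsc70. At an assumed average of 50 kDa, the entire extract is 10 µM protein, so even a tenth unfolded gives about 1 µM of clients. With several sites each, they could blunt the 2 µM point, but are unlikely to absorb 10 µM. The regenerating system should sustain ATP, and an hour at 30 °C allows repeated chaperone cycles with little fresh heat activation.

Could Hsc70 raise binding by rescuing aggregated HSF1? That would need a large inactive pool whose release outpaced trimer disassembly. I can't exclude a small effect at the lowest dose, but nothing about this mild shock suggests such a pool, and DNAJB1 rises in step to support disassembly throughout.

I'm fairly confident that the shifted HSF1 band will fall as Hsc70 increases, though less sure how steeply. The sheet should tell students to set exposure on the shifted band in the 0 µM lane, keeping it comfortably below saturation.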